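Anyone in proteomics might suppose that biotin-tagged sections are useless for protein capture once an avidin colour stain has covered the tags. I read that sections stained with Deep Space Black give much the usual profile, probably because hot detergent removes avidin while biotin stays attached.

Alkali, too, sounds fatal to sequencing methods that need double-stranded DNA, because it pulls the strands apart. Still, certain alkaline bacterial extracts sequence well once cleaned, and no one knows how. Neither treatment eliminates what the measurement needs.

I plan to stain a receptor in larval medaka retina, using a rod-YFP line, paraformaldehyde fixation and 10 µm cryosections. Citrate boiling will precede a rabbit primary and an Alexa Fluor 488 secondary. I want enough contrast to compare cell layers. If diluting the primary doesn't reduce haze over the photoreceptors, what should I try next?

I am relying on a treatment to eliminate something, when the measurable part may well be tougher than it sounds. My boil is their stain or alkali, and my YFP their biotin or DNA. They gain usable samples, whereas I would gain false receptor signal, and might discard a good antibody as dirty.

Zebrafish rod YFP can remain fluorescent after boiling that quenches GFP, and even after lithium borohydride, so bleaching is no sure fix. Labs don't all agree, and medaka may differ. My next slides will be unstained ones, imaged before and after boiling at the staining exposure, with a boiled non-transgenic sibling to reveal autofluorescence. If the reporter rods remain brighter, I'll leave green to YFP and detect the receptor with Alexa Fluor 647.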